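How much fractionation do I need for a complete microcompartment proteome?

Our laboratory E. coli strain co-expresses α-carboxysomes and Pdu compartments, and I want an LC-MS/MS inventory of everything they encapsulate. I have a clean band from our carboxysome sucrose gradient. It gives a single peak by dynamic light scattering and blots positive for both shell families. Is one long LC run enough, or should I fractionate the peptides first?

Spend the extra instrument time on a second purification, because deeper coverage cannot identify particles you discarded. The carboxysome procedure can leave the Pdu population behind, and the reverse also happens. Your checks would not reveal this, as the diameters are similar and shell proteins mix while cargo stays largely separate.

Grow a new culture and divide it before breaking the cells. Keep your current protocol for one half. Give the other the standard Pdu purification, with 50 minutes of gentle B-PER II and lysozyme lysis in high-KCl propanediol buffer, clarification at 12,000 × g for 10 minutes, and pelleting at 20,000 × g for 20 minutes. Then wash, resuspend and clear it. Leave both protocols unaltered, since nobody knows which step selects.

Search each sample against both protein sets, and assay Rubisco and diol dehydratase in each. Check lysate and discarded fractions for absent cargo.

The evidence comes from one other host, so measure carry-over by processing single-operon E. coli both ways. To ask whether individual particles hold both cargoes, add two-colour imaging of intact cells.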